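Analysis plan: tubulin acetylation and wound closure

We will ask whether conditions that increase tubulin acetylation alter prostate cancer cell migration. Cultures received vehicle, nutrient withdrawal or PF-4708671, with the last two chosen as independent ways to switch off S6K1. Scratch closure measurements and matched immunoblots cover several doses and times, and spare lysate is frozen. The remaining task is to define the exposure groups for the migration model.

Low phospho-S6 in these samples arises from two different states of S6K1. Nutrient withdrawal removes Thr389 phosphorylation, while PF-4708671 increases it on a blocked enzyme. Because the dephosphorylated form may be what supports acetylation, we expect acetylation to rise with withdrawal and decline with drug dose and duration. Pooling the arms could therefore cancel a real association with migration.

We will keep all three groups separate. For each lysate, we will normalize phospho-Thr389 to S6K1, phospho-S6 to S6, and acetylated tubulin to α-tubulin, then divide each ratio by its matched control. Reduced phospho-S6 will define successful inhibition, and elevated phospho-Thr389 will not justify exclusion.

Closure will be modeled against measured acetylation fold change, with treatment and experimental day as additional terms. The drug arm will serve neither as a high-acetylation group nor as an unchanged reference.

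Support for the predicted decline is limited, so our own series will determine its direction and size. Any claim about catalytic dependence will await rescue with kinase-dead and Thr389 variants.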